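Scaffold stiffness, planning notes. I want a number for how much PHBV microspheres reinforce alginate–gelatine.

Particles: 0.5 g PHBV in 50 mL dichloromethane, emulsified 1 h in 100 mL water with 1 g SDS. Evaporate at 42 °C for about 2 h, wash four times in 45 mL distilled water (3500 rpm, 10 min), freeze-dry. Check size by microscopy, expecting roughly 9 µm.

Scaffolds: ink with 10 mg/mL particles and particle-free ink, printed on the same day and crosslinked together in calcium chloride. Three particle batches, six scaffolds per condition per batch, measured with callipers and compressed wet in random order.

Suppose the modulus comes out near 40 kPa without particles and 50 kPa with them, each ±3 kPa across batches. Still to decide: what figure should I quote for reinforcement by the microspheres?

Only the particle ink could contain leftover SDS, which binds gelatine, so could detergent account for the difference? Assuming about 1 mL remains with each pellet, four 45 mL washes dilute dissolved SDS by roughly a millionfold or more, leaving a microgram at most. Adsorbed SDS would be the larger share. Spheres of 9 µm have roughly 0.5 m² of surface per gram, so even a full monolayer would carry only about 0.5 mg/g, or 5 µg per mL of ink. That is thousands of times less than the polymer in a typical ink, and far too little to shift the modulus by 10 kPa.

The scaffolds share their printing day and crosslinking, so the comparison stands. The increase is (50 − 40)/40 = 25%. Treating the two spreads as independent gives roughly ±12 percentage points, with n = 3 batches.

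Figure to quote: about 25% higher wet compressive modulus at 10 mg/mL microspheres, from 40 ± 3 to 50 ± 3 kPa.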